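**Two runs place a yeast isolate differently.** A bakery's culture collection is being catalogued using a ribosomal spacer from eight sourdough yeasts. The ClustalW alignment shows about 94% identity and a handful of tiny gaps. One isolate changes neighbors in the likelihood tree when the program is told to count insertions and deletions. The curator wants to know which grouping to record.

**Possible cause:** Even between sequences this similar, ClustalW can stack unrelated bases in one column. The indel model assumes they share ancestry, which can cost it all its topological advantage.

**Remedy:** Record the grouping obtained with gaps as missing, but mark it uncertain, since the expected edge is slight and thinly established. For relative branch lengths, the indel model may remain better.

**Check:** Simulate similar spacers on known trees, remove their gaps, and realign with your settings. Prefer whichever treatment then recovers more correct topologies, and assess branch lengths separately.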